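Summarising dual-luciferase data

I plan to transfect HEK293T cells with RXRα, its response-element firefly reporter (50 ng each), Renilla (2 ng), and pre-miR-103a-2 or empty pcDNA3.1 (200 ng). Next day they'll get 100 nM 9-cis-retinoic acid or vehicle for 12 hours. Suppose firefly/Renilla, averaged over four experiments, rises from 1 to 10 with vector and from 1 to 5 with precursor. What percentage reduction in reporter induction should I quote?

I can see two ways to do the arithmetic. Fold induction falls from 10 to 5, a 50% reduction. The increase above vehicle falls from 9 to 4, a 56% reduction. The second treats complete loss of the response as 100% inhibition, whereas the first would call it 90%.

Next I wonder whether those two starting values of 1 are really the same. If each group was divided by its own vehicle value, a baseline difference would be hidden: doubling basal activity with no change in stimulated activity would also halve the fold induction. That requires a large shift, and nothing here suggests one, but the unscaled ratios will show it. If both groups share one reference, the question is already settled.

Does Renilla's contribution cancel? A constant effect of the precursor on Renilla cancels within its own ligand-to-vehicle comparison, and an effect of ligand common to both groups cancels in the ratio of their fold inductions, though not exactly after subtracting the baseline. To create the whole difference, ligand would have to raise Renilla twice as much in precursor cells as in vector cells. With matched DNA amounts and a 12-hour treatment, I think that unlikely.

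I would quote it as "pre-miR-103a-2 reduced fold induction by 50%, from 10-fold to 5-fold, relative to empty vector." If you prefer to describe the ligand-dependent increase above baseline, the figure is 56%, and it should be labelled that way.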